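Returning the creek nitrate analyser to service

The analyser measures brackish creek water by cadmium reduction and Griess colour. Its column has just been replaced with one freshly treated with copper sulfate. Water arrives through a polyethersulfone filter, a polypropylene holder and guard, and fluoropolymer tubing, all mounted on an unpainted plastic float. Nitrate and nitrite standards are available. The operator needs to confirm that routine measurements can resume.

The normal column checks are sufficient. Copper causes low Griess readings when parts at the intake leach it into the sample, where estuarine thiols and chloride apparently preserve it as Cu(I) that attacks the diazonium intermediate. This intake and its mounting are entirely plastic. The column's coating should remain metallic because cadmium corrodes preferentially, so no special copper testing is needed.

1. Flush the column with buffer to clear leftover treatment solution and loose particles. Keep air out, since it degrades performance.
2. Condition it with nitrate standard until the response is steady, because new columns can drift.
3. Run nitrate and nitrite standards of equal molar concentration. Calculate reduction efficiency as 100 × (nitrate response/nitrite response), using blank-corrected values, and confirm that it meets the instrument's specification.
4. Calibrate over the expected range, since the new column may change sensitivity.
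5. Fit a fresh filter of the same type to maintain flow.
6. Resume monitoring, with the usual bottle comparisons to catch drift or fouling.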